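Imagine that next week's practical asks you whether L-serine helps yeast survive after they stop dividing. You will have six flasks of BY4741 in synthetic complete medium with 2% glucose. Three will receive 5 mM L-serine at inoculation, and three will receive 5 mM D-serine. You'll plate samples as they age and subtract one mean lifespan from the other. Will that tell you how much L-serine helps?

Remember when that subtraction gets us into trouble. At 10–30 mM, D-serine extends lifespan itself, so you need untreated cultures to see the full benefit of L-serine. Now look at our concentration. We're using 5 mM, and in this strain and medium, that much D-serine does nothing to lifespan. It is a valid baseline, and subtracting it takes nothing away from the effect we want. So run the six flasks as planned, calculate the difference with its confidence interval, and report it as the benefit of L-serine.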